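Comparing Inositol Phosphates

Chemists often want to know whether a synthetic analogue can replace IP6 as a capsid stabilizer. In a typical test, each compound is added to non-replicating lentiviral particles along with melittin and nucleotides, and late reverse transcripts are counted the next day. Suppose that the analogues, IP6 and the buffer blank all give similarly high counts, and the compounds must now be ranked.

Ranking requires a blank that fails. Low melittin can permit synthesis without added stabilizer, possibly by leaving protective membrane, so good yield does not validate the dose. For HIV-1 at 50 nM capsid protein, the tentative boundary is about 2.5 µg/mL. Confirm that the signal requires dNTPs, then test 1, 2.5, 5, 10 and 20 µg/mL melittin with and without 40 µM IP6. Divide supplemented by unsupplemented late copies. Compare the analogues where this ratio reaches a high plateau and supplemented yield remains strong, perhaps near 10 µg/mL.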